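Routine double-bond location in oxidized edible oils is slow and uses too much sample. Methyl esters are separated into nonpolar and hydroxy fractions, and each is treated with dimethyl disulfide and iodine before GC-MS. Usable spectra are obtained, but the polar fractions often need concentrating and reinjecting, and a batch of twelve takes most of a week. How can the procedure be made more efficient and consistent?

I would reserve DMDS for the nonpolar fraction and run the hydroxy fraction as TMS ethers. Most hydroxy esters in oxidized oils are allylic or conjugated and give mixtures with DMDS, which probably explains the weak signals. Allylic hydroxy monoenes give mainly the normal adduct, but the signal is split among its stereoisomers, allylic methyl sulfides and tris(methylthio) products. Avoid acetylating first, since the acetates react slowly and give mostly isomeric sulfides that leave the original double bond position ambiguous.

1. Transesterify about 20 mg of oil with sodium methoxide at room temperature, adding methyl heptadecanoate and methyl ricinoleate as recovery standards. Reduce hydroperoxides first if you want them included.
2. Separate all twelve in parallel on 500 mg silica cartridges, using hexane/ether at about 95:5, then 70:30. Check the cuts once by TLC.
3. Treat up to 0.5 mg of nonpolar esters with 100 µL DMDS and 20 µL iodine in ether (60 mg/mL) overnight at 40 °C. Add hexane and wash with thiosulfate.
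4. Heat the dried hydroxy fraction with 25 µL each of BSTFA and pyridine for 30 minutes at 60 °C. Inject 1 µL splitless directly, avoiding reconcentration.

Cleavage beside the silylated carbon locates the hydroxyl and usually establishes the allylic isomer. Oleate products give m/z 227, 241, 271 and 285. Hydrogenate an aliquot if the hydroxyl position remains ambiguous.

Keep DMDS, followed by silylation, for nonallylic hydroxy monoenes, and use pyrrolidides for nonpolar polyenes. A batch should take about two to three days, but compare both procedures on one familiar oil before switching.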